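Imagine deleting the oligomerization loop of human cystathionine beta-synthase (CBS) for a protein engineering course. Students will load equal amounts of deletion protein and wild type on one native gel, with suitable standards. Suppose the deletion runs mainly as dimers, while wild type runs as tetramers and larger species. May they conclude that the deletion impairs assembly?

Read the gel in the usual way and report impaired assembly.

Question 1: When can a native gel mislead someone about CBS assembly?

The trouble comes when a normal pattern is taken as a promise of filaments. The interface variant P422L can resemble wild type in apparent oligomeric state and activity, yet show only dimers and occasional tetramers on ligand-free cryo-EM grids. Such a variant needs imaging beside wild type before anyone chooses a reconstruction workflow.

Question 2: Which fact makes the students' case different?

Their deletion has an abnormal pattern, with the larger species giving way to dimers beside a control on the same gel. Native gels do detect the defect in these loop deletions. The students are interpreting a visible change and drawing no inference from a normal result.

Question 3: Do they need microscopy before writing their conclusion?

No. They asked whether assembly is impaired, and the shift answers that. They should present both lanes with the standards and state that removing the loop impairs assembly beyond the dimer.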